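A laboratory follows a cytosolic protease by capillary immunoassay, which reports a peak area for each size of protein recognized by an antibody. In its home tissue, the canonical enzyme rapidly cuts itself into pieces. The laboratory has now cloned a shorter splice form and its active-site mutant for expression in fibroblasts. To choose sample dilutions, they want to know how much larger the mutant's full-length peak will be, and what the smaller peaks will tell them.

Begin with how the peaks arise. Full-length protein F is made at rate s. In a simple first-order model, it cuts itself with rate constant a, is cut by cellular proteases with constant b, and is otherwise lost with constant d. Detected fragments P are cleared with constant g. At steady state:

F = s / (a + b + d)

P = (a + b)F / g

Cleaved fraction = P / (P + F) = (a + b) / (a + b + g)

The mutation sets a to zero, but b survives because the cleavage sites are still there. With other rates equal:

F(mutant) / F(wild type) = 1 + a / (b + d)

A huge mutant peak therefore requires a to dominate. Splicing can change a, and cell type can change b, so the canonical enzyme cannot tell you whether it does. When a is small, the traces nearly coincide. That is the pattern to expect for the calpain-3 variant hMp84 in melanoma cells, where both forms give substantial intact protein and similar fragments although essentially only the wild type is harmful. The evidence there is qualitative, and the other proteases are inferred.

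To place your own variant, proceed as follows.

1. Look for an inactive-mutant comparison of this isoform in fibroblasts. Without one, choose dilutions covering both equal peaks and strong mutant accumulation.
2. Run empty vector, wild type and mutant at matched times, since transient expression may never reach steady state. Keep attached and floating cells separate.
3. Lyse parallel samples directly in denaturing buffer to exclude cutting during extraction.
4. Calculate the cleaved fraction from peak areas. A fall to zero in the mutant indicates dependence on the construct's activity, no change points to other proteases, and a partial fall suggests both.
5. Measure substrate cleavage separately, because fragments can form even when a is zero.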